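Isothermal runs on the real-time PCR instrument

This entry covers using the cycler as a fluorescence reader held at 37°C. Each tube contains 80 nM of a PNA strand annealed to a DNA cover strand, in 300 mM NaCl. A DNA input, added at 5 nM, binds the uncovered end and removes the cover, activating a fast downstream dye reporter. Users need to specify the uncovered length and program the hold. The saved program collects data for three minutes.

The cover is paired to PNA, which makes displacement roughly tenfold or more slower than all-DNA expectations.

1. Leave ten bases uncovered, because the rate continues rising beyond the usual six-base plateau.
2. Assume k approaches 10⁵ M⁻¹s⁻¹ at best, and allow for 3 × 10⁴.
3. Estimate 90% completion as 2.3/(kR). With duplex concentration R at 80 nM, this takes 5–16 minutes, so the saved program stops too soon.
4. Program an hour with readings every 15 seconds. These estimates depend on sequence, so shorten the hold only after measuring your rate.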